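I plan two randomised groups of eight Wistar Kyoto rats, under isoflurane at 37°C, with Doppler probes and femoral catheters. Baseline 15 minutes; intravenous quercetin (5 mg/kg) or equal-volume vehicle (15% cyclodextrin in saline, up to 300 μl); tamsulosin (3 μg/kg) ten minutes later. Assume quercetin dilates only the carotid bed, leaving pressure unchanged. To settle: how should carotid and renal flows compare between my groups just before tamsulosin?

I'd first ask whether the vehicle could move these flows itself. The largest injection contains 45 mg of cyclodextrin, roughly 150 mg/kg for a 300 g rat, in about 1.5% of its blood volume. With a usual soluble injectable derivative, I'd expect at most a small, brief haemodynamic disturbance, and renal tubular injury is mainly a concern with larger or repeated doses over longer periods. Both groups also receive the same vehicle. To hide quercetin's effect, it would have to dilate the carotid bed almost fully or interact strongly with the drug, and neither is likely at this dose.

I also wonder whether isoflurane, itself a cerebral vasodilator, leaves room for a response. It may narrow the difference, but ordinary maintenance concentrations leave dilator reserve, and both groups share the exposure.

Flow equals perfusion pressure divided by resistance, so with pressure unchanged, dilating the carotid bed takes nothing from the kidney. Just before tamsulosin, taking the assumed dilation as present then, I'd expect higher carotid flow in the quercetin group and essentially equal renal flow in the two groups. For illustration, a 15% fall in carotid resistance would raise flow by about 18%. I'd compare changes from each rat's baseline and use the pre-tamsulosin readings as the reference for the next response.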